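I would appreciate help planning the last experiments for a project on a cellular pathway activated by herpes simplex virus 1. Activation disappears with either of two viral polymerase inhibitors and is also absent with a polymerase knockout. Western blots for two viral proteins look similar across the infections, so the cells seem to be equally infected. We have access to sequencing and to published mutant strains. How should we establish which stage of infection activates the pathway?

All three of your negative conditions disable the same enzyme, leaving only incoming genomes to be transcribed. Total viral RNA can drop by an order of magnitude or more while a couple of proteins look normal. Your pathway might therefore be responding to the quantity of viral expression.

1. Make an ICP4 mutant your priority. It stops earlier in the cycle, yet its excess immediate-early transcription can leave more viral RNA than a polymerase knockout does. Run it with mock, wild type and your current blocks. Include a strain without immediate-early expression to test entry alone, and individual ICP0, ICP22 and ICP27 mutants to test each regulator.

2. In each infection, measure genome amplification, viral gene classes and pathway activity. If your readout is a stable RNA, score its precursor separately.

3. Measure total viral RNA everywhere, including the drug samples. Put spike-ins into equal quantities of total RNA ahead of ribosomal depletion, and make sure rRNA is unchanged. Divide viral reads by spike-in reads and multiply by one million. Avoid scaling to library size, as host shutoff varies by strain.

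4. Chart the stages each infection completes. A single nonreplicating activator overturns a strict replication requirement, despite your three negatives. Confirm it with genome qPCR and an independent pathway assay. With no such activator, dependence is possible, but remains confounded until a nonreplicating infection matches the viral RNA of an activating one.

5. To look for a specific trigger, identify transcripts that exceed their polymerase-knockout levels in all activating infections. Test existing deletions against their parents, since nonsense alleles preserve the RNA and overlapping noncoding transcripts.

If none is needed and activation follows total viral RNA, adopt quantity as a working model. Its support would be correlational and would define no threshold. Acknowledge possible redundancy, a mutant-specific mechanism, and a contribution from replication in ordinary infection.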